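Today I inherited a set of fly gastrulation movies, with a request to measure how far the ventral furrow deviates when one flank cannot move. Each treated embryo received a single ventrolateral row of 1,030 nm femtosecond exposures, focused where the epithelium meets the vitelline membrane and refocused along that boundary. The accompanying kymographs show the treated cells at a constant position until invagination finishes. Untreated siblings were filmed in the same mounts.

My measurement only means something if the flank stayed put. When would I doubt that? Mainly when the beam was aimed 2–5 μm into the cells. That makes a weak bond, which looks fine while the ectoderm is naturally still and then gives way. A furrow measured afterwards could understate the effect of restraint.

These rows, however, were placed right at the contact with the vitelline membrane, following its curvature. That is the placement that lasts through invagination. The kymographs also cover the whole period I need, so they already rule out the tissue tearing free. I can treat each row as fixed and make the ordinary measurement.

I will mark the ventral midline before movement starts, locate the furrow centre at the end of invagination, and measure the distance between them along the embryo's circumference. Displacement toward the row will count as positive. I will measure the siblings at the same stage and compare the groups using one value per embryo. I expect a shift toward the treated flank.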